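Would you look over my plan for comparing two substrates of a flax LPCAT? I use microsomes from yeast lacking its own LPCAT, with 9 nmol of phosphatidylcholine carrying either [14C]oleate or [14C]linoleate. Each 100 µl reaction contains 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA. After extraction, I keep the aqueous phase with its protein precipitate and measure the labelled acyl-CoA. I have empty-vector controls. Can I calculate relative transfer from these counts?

Your labelled groups are oleate and linoleate, both ordinary unsaturated C18 fatty acids, and their CoA esters remain recoverable with this much BSA. You can use the acyl-CoA counts as planned.

Such counts become misleading when one product is destroyed much faster than another. That happens with ricinoleate, whose CoA ester is rapidly hydrolysed by yeast thioesterases and poorly protected by BSA, leaving most of its label as free acid in the chloroform. Neither of your substrates carries that hydroxy fatty acid, so there is no reason to expect such a distortion here.

Continue to keep the precipitate with the aqueous phase, since the denatured BSA holds most of the acyl-CoA. Wash them three times with chloroform to remove residual labelled lipid, then saponify, acidify, extract and count the fatty acids. For each substrate, subtract the matching empty-vector dpm and divide by its specific radioactivity to obtain nanomoles transferred. Use an incubation time over which product still rises linearly, and normalise to time and microsomal protein. Report the linoleate-to-oleate ratio with the variation among your replicates.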